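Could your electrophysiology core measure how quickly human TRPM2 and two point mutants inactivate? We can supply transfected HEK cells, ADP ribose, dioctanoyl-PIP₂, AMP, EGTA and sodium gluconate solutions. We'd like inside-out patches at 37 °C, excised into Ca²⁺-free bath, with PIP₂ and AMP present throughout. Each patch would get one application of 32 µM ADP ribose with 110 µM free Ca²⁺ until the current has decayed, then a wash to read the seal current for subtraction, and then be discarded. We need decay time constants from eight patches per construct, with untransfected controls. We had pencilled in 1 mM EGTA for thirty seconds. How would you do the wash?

The wash has one job in this protocol, which is to close any remaining channels so that the current left over represents the seal. Calcium removal does that for channels whose opening depends on calcium at an accessible site. Human TRPM2 needs both intracellular calcium and ADP ribose, and an inside-out patch exposes the relevant face directly to the flowing solution.

Is 1 mM EGTA sufficient? It is about nine times the free calcium being removed, and perfusion carries away the old solution, including any calcium held by gluconate. EGTA binds too slowly to intercept calcium near an open pore, but that limitation hardly matters over thirty seconds. Closure after both activators are withdrawn should take seconds or less at 37 °C.

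Does the wash need to reverse inactivation? Human TRPM2 recovers poorly in excised patches, so this would be a serious problem if you wanted repeated responses. Each patch is discarded after one application, however, and an inactivated channel contributes no more to the baseline than a closed one. Likewise, PIP₂ is supplied throughout, which limits rundown from lipid loss and leaves nothing for the wash to replenish.

Could removing calcium also remove a background current and make the seal look too small? HEK cells can carry calcium-activated conductances, but gluconate minimises chloride current, AMP inhibits TRPM4-like channels, and the untransfected patches will reveal what remains. A constant residual would in any case change the plateau of an exponential fit with a free offset, leaving its time constant unaffected.

A mutant might close more slowly or inactivate incompletely. Yet it would have to stay open for tens of seconds without either activator to defeat this wash, and nothing supplied suggests that. A longer wash would meanwhile give a warm patch more time to change its seal resistance.

We would keep your 1 mM EGTA for thirty seconds, perfused in the same gluconate solution with PIP₂ and AMP but no ADP ribose or added calcium, and read the seal current from the final few seconds.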